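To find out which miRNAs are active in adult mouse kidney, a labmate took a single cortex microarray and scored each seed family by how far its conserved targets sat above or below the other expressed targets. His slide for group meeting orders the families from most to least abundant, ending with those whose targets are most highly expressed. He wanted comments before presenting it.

Only the top of this ordering is supported. Lowered targets suggest abundant miRNAs, but miRNAs with raised targets are not detectably rarer than those with unshifted targets. Both groups probably include many that are too scarce to repress measurably. Raised sets also tend to carry long, GC-poor 3′UTRs, so gene properties may explain their position.

Test one-sidedly for lowered targets and present those families as candidates. Label all the others "no detected repression", without ranking them. Any claim that a miRNA is scarce needs a direct measurement, such as RT-PCR.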